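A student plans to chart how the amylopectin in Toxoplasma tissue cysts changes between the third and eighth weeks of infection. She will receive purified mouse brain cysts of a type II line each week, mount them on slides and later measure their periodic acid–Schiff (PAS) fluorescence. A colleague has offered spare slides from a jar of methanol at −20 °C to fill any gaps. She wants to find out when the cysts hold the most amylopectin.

**1. How should she prepare and stain her own slides?**

She should fix the mounted cysts for 30 minutes in 4% paraformaldehyde in phosphate-buffered saline (PBS) and keep them in PBS at 4 °C until staining. She should then apply 0.5% periodic acid for 5 minutes, followed by Schiff reagent, diluted 1:10 in tap water, for 10 minutes in the dark. This separates dim cysts from bright ones. Every slide should be imaged at the same unsaturated exposure. Above all, preservation must be identical from week to week.

**2. Can the colleague's slides fill a missing week?**

No. Cysts fixed and stored in cold methanol fluoresce more weakly after PAS than those given paraformaldehyde and cold buffer. This is known for purified mouse brain cysts of one type II line over the period she is studying. A borrowed time point could thus look like a dip in amylopectin, and with fixed thresholds its pixels would fall into lower bins. Alcohol's reputation for protecting polysaccharides rests on keeping soluble glycogen out of water, whereas amylopectin granules are insoluble, like starch. A complete methanol series does still show the overall rise and fall and can be read by itself, but its intensities must not be pooled with hers.

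**3. If she needs to know whether methanol costs signal in her hands, what should she do?**

The cause of the dimming is unknown, and differences in preparation, staining batch or slide age remain possible, so her comparison should hold those constant. She should divide one amylopectin-rich preparation among replicate slides and preserve half each way. After storing both sets equally long, she should stain them together and image them at a single exposure that saturates neither. She then asks whether the gap in mean cyst intensity exceeds the variation among replicate slides. For the time course itself, she should go ahead with paraformaldehyde and cold PBS alone.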